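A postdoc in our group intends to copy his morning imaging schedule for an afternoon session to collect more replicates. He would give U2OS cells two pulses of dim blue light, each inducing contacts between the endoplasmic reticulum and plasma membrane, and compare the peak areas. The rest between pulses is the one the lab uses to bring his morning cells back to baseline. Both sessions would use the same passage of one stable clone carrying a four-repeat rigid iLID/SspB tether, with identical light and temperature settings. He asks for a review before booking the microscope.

A hastily copied schedule can count leftover contacts as part of the second response, if it is copied to a tether that releases more slowly. In U2OS cells, adding rigid helical repeats makes light-induced contacts larger and slower to disperse, and more area is left at the end of recovery recordings. That is why moving a rest interval between constructs calls for comparing their recovery at similar expression.

No such move is proposed here. The afternoon dishes contain the very clone for which the interval was set, so they have the same spacer, switch and range of expression as the morning dishes. They also receive the same stimulus. They are additional replicates of one condition, and the existing interval applies to them.

He should measure the contact area fraction at each peak with his normal segmentation, pair the two values within each cell, and summarize by dish as usual. The schedule is approved as written, and he can book the afternoon slot.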